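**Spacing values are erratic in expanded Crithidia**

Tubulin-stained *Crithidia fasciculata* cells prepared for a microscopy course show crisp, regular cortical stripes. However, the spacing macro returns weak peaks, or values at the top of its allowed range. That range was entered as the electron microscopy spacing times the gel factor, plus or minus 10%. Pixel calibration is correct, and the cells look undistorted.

Widen the search to 0.8–2 times the predicted period, then narrow it around what you measure. An array can expand differently from its surroundings. The *Trypanosoma brucei* corset reaches about 300 nm, seemingly sixfold, when gel, cell length and axonemes indicate about 4.7-fold. *Crithidia* needs its own value.

Find the dominant Fourier band across the stripes in about ten flat, single-layer patches. Reconstruct each image with only that band and then without it, confirming that the stripes follow the band. Reset the macro to the mean period, with limits covering the spread.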